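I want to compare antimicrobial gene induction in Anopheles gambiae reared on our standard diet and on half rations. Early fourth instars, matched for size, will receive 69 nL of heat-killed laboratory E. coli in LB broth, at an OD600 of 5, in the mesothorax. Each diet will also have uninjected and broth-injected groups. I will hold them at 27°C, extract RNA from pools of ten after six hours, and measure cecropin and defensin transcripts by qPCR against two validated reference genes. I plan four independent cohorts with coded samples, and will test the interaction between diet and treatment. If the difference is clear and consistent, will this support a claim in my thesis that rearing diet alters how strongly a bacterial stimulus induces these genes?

Your larvae will keep developing during the six hours after injection, and the two diets may move them along at different speeds. That could matter because ecdysone, which rises before pupation, influences antimicrobial gene expression. However, the fourth instar lasts roughly two days or more at 27°C, so early larvae should still be well short of pupation at harvest. Half-ration larvae will probably be older at the same size, but slower development is part of what the diet does, and your claim does not specify a mechanism.

The stimulus could also drift. Live bacteria might multiply faster in one group, so that equal injections became unequal doses. Heat-killed cells cannot do that, and their peptidoglycan remains able to trigger immune signaling. The same 69 nL in size-matched animals gives approximately the same starting concentration. If one group then clears the material faster, that is a real effect of diet on the host response.

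Meanwhile, the wound will be healing, and both the broth and any microbes entering from the water can induce cecropin and defensin. Since ration affects microbial growth in the water, this background could differ between diets. Your broth-injected larvae share those exposures, though, so comparing bacteria with broth within each diet isolates the added stimulus. The uninjected groups reveal any shift in resting expression.

Finally, underfeeding can lower housekeeping transcripts. Your references are validated, and any steady diet offset cancels when you calculate induction within a diet. On the Cq scale, the interaction tests exactly that difference in fold induction, with four independent cohorts providing true replication.

None of these concerns undermines the comparison, and I am fairly confident that you can go ahead as planned. A clear, consistent interaction would support your thesis claim that rearing diet alters how strongly this bacterial stimulus induces cecropin and defensin at six hours.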